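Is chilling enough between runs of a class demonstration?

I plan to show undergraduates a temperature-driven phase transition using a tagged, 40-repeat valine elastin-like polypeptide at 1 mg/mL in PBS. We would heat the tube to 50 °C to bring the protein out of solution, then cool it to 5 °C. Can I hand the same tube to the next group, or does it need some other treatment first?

Chilling is enough. The case to worry about is a short leucine construct: a tagged 20-repeat one stays precipitated at this concentration after heating and a few minutes at 5 °C. Not every lab sees that, so anyone using one should check their cold pellet for protein and, if needed, sonicate on ice.

Yours is the 40-repeat valine polypeptide, which redissolves on cooling in PBS at 1 mg/mL. It needs no sonication. Cool the tube to 5 °C, watch it clear, and pass it to the next group.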